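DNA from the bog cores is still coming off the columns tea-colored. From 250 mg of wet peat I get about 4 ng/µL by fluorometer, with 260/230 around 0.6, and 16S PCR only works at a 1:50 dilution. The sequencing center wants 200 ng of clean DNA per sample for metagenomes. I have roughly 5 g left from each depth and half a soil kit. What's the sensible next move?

Clean up the extracts you have before using more peat. The problem is humic carryover, and a 50 to 100 µL eluate holds only about 200 to 400 ng, so expect to need pooling.

1. Try one extract on an inhibitor removal column, such as Zymo OneStep, followed by magnetic beads.

2. If short, extract two or three more 250 mg portions per depth, spinning off water first, repeating the inhibitor precipitation and adding washes. Load them onto one column to stretch the kit.

3. If color persists, try CTAB and chloroform extraction on 1 g, followed by the same cleanup.

Requantify afterward, since humics distort fluorescence, and confirm that PCR works undiluted. Also ask about low-input libraries, which often need only 10 ng.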